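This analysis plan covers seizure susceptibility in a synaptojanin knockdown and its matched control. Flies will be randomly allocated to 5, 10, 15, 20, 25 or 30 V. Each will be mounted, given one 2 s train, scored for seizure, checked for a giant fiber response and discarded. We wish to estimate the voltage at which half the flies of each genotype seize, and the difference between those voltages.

The standard analysis fits seizure probability against voltage, which can mislead when each fly climbs through several voltages. Limited evidence suggests that earlier weak trains then suppress later seizures, unequally across genotypes. Here every fly receives one train, so no earlier train can have protected it, and no additional schedule is needed.

We will therefore exclude failed preparations and fit an ordinary logistic regression on voltage for each genotype. The half-seizing voltage is minus the intercept divided by the slope. We will report both estimates and their difference with bootstrap 95% intervals.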